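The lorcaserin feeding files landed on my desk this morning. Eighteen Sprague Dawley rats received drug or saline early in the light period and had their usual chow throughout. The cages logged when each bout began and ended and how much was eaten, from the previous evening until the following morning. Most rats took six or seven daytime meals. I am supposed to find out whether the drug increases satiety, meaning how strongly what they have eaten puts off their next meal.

What should go on the horizontal axis? Meal size is handy, but after the first meal it says little about how full a rat is. Dividing intervals by it would also inflate satiety after small meals, because even baseline waiting gets charged to those few grams. Keeping only first meals would waste most of the files. I want fullness at the end of every meal, with earlier food included.

So my first job is a running estimate for each rat. I will set it to zero after a long pause before dosing and assume dx/dt = −k√x between bouts. A rat that stopped eating at fullness x resumes at max(0, √x − k × gap/2)², with gap being the time elapsed. Adding that bout's grams gives the new x.

Next comes k. A measured clearance time T for x₀ grams would give 2√x₀/T. I have none, so I will try a range, keep whichever best predicts held-out saline intervals, and apply it to everyone.

Then I can build a table with one row per complete post-dose interval and the fullness at its start. The estimate runs straight through lights-off, but day and night rows are fitted separately.

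With so few meals per rat, I will share information through `interval ~ fullness * drug + (1 | rat)`, trying random slopes as well. A higher intercept means longer baseline waiting, whereas a steeper slope means more delay per gram. I will also compare predicted intervals at equal fullness.

For checks, I will overlay a moving average, compare prediction errors against the satiety ratio's, and repeat at 0.5k and 1.5k. Daytime control intervals should roughly follow 2√x/k, with plenty of scatter.

Last, I will use logistic regression to relate whether each bout ends its meal to fullness, since the drug might end meals earlier without changing the pauses. My write-up must say that fullness was modelled and that slowed emptying could mimic heightened sensitivity.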